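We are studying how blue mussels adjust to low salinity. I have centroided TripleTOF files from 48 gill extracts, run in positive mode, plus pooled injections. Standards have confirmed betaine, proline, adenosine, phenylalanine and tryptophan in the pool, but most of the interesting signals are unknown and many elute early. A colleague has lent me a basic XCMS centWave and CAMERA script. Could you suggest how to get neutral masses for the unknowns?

The usual approach is to tune mass tolerance and peak width until the known protonated ions appear, but that never tests whether their adducts and fragments were picked. CAMERA cannot derive a mass without such a partner. In centroided TripleTOF files, most partners may fail the default prefilter of three scans at intensity 100, before the signal-to-noise test is even applied.

Begin by finding the co-eluting companions of your five compounds in the raw pool spectra. Add some faint known compounds if possible, and watch the early eluters especially.

Next comes the essential change, which is disabling the prefilter. Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)` with your own peak widths. Accept stricter thresholds only when they preserve those companions.

Build groups with `groupFWHM`. If adding `groupCorr` pulls known partners apart, reduce its cutoff. Keep any remaining lone features as possible [M+H]+ ions.

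This advice rests on limited experience with other materials, so check how many known masses your pool yields with and without the prefilter.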